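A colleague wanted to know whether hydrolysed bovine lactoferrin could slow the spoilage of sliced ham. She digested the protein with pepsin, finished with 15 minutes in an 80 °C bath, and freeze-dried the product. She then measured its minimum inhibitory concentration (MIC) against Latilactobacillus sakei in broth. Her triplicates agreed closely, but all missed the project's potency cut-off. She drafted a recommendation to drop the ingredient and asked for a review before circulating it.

Rejecting the ingredient now could blame the hydrolysate for damage done in the water bath. Stopping pepsin with heat can leave a lactoferrin digest about twentyfold less potent than stopping it by raising the pH. Her triplicates cannot expose that loss, because all were heated.

Lactoferricin's heat tolerance offers little reassurance. A crude digest may contain little of it and rely on larger fragments or cooperating peptides. These might unfold or aggregate when heated, although that explanation is unproven.

She should repeat the work as follows.

1. Incubate 5% (w/v) lactoferrin for four hours at pH 3.0 and 37 °C, with pepsin at 3% of the protein mass.
2. Split the digest. Keep one half unheated and gradually stir in 1 M NaOH until it holds at pH 8.0, which inactivates pepsin. This is the essential change.
3. Heat the other half at 80 °C for 15 minutes, cool it, and match its pH and salt to the first.
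4. Freeze-dry both halves whole, since ultrafiltered fractions can be far weaker.
5. Check digestion by SDS-PAGE, because leftover lactoferrin also inhibits bacteria.
6. Measure both MICs beside a salt-matched enzyme blank and undigested lactoferrin, which may equal or beat either digest. Express doses as starting protein and keep one endpoint, such as at least 50% growth inhibition.
7. Divide the heated MIC by the unheated MIC, and repeat with independent digests. A consistent ratio of four or more suggests real loss, while a single twofold step is within noise.

Her recommendation should wait for the unheated result. She cannot simply divide her existing MIC by twenty, because the evidence for that size is narrow. If the new preparation passes, she still needs to confirm it against the ham's other spoilage organisms and in the ham itself, including any cooking after addition.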